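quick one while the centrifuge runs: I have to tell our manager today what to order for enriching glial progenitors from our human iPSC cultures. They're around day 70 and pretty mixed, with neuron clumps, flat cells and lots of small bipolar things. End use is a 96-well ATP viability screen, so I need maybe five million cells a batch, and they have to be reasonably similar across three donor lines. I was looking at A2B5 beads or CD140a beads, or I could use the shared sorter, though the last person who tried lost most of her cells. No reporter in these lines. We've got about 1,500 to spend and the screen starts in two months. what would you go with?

I'd go with CD140a, ordered as a PE-conjugated anti-human antibody plus anti-PE microbeads and LS columns. That should fit your budget if you can borrow a magnet, and the same antibody lets you check purity. A2B5 also picks up immature neurons, and sorting this many cells would be slow and rough on them.

Stain all three lines as soon as the antibody arrives, because CD140a can still be scarce at day 70. At 20% positive and 50% recovery, you need 50 million starting cells per batch. Below about 5 to 10%, give that line another two or three weeks in glial medium. If astrocyte precursors would suit the screen, CD44-PE works with the same beads.

Dissociate gently with Accutase and DNase, strain out the clumps at 40 µm, and use a second column if purity is under about 80%. Plate on polyornithine and laminin with ROCK inhibitor overnight, then expand for a week or two in PDGF-AA, IGF-1 and NT-3, each at 10 ng/mL. Add any you lack to today's order.

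Freeze a bank of each line at matched passage and test a thaw, so slow donors don't hold up the screen. Try 5,000 cells per well too, since ATP assays are sensitive and you may need fewer cells than you think.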